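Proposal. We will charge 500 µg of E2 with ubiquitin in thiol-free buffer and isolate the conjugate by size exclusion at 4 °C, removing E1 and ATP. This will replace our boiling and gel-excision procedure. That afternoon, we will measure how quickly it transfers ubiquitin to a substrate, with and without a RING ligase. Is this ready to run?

Review. Most readers would ask whether recharging could distort the rates, but you remove E1 and ATP.

I paused instead at the choice of a gentler method to protect a signal. Such detours can be needless when a readout requires only a durable fragment. In site mapping, for example, enough diglycine stays on an abundant E2's cysteine to be identified after boiling, electrophoresis and trypsin, so rejecting that route would sacrifice good data.

No fragment can supply your readout, however. Transfer requires a folded E2 that the ligase recognises, carrying intact ubiquitin. Boiling in SDS unfolds the enzyme however many thioester bonds remain.

You are therefore right to avoid the gel route, whose tolerance applies to identifying attachment sites. Run the column cold, keep the conjugate on ice, and measure transfer that afternoon as proposed.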